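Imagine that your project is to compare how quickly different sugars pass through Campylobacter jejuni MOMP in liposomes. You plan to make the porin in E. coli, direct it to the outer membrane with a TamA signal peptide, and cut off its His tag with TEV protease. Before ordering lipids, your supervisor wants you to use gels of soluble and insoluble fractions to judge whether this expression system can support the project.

The whole project hangs on which membranes you put into that solubility test. If you follow the textbook and strip away the inner membrane with sarkosyl, your MOMP will stay insoluble in LDAO, octyl-POE and SB3-14. You may then report that E. coli cannot fold it and abandon a perfectly useful system. The two-step procedure does work on C. jejuni's own membranes, for reasons that remain unsettled, but that success does not carry over.

So collect total membranes and give them no preliminary detergent treatment. Either 1% SB3-14 or 5% Elugent will now release the porin much more effectively. You have a tag to cut, so pick Elugent, in which TEV is active. Mix overnight in the cold, spin for an hour at 100,000 × g, and compare equal shares of supernatant and pellet by blotting.

This route yields folded trimers that conduct like the native protein, which is what a permeation experiment needs. Base your recommendation on the direct extract, and purify your liposome material from it.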